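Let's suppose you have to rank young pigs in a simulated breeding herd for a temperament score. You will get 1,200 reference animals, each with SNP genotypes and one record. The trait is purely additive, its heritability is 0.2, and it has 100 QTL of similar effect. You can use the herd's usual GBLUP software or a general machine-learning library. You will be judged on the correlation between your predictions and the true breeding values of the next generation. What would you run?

One hundred QTL is the number to circle. Some of you will remember that a tuned random forest beats GBLUP on additive traits in simulated pigs, especially when records are few and noisy. That happens at about 50 QTL. At 100, the lead has already gone, and a small reference population doesn't bring it back. Across heritabilities from 0.1 to 0.5, it is mainly the number of QTL that decides the order.

Does anything else in the library help? Residual neural networks can beat GBLUP at 100 QTL, but they need around 10,000 reference animals or more, and you have 1,200. Support vector regression is consistently a little worse than GBLUP. So the usual software is the right choice, and here is how you use it.

First, code every genotype as zero, one or two copies of an allele. Subtract twice that allele's frequency, p, and call the resulting matrix Z. Include both the reference pigs and the young candidates.

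Second, build the genomic relationship matrix. G equals Z times its transpose, divided by twice the sum of p(1 − p) over the markers.

Third, set the shrinkage. Lambda is one minus the heritability, divided by the heritability. Here that is 0.8 over 0.2, which is four.

Fourth, take the reference block of G and add four to its diagonal. Multiply the inverse of that matrix by the records, after subtracting their estimated mean. Then multiply the candidate-by-reference block of G by the result. You now have a predicted breeding value for every young pig.

Fifth, correlate those predictions with the true values to get your accuracy, and regress true on predicted values to get your slope. Expect a slope near one, so the predictions can be used on the scale they come in.

Finally, sort the candidates by their GBLUP values and select from the top.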